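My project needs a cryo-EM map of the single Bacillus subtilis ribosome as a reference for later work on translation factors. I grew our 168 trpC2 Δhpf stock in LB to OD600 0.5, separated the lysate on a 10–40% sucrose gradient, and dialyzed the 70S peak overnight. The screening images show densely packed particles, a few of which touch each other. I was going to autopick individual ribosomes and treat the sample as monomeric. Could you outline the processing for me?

Your plan is right for this strain. A dialyzed 70S fraction needs extra thought when the cells make long-form hibernation promoting factor (HPF), as wild-type B. subtilis does. One ribosome can carry an HPF dimer through the gradient and probably bind a second ribosome later, so even growing cells can yield plenty of true 100S particles on the grid. Your stock has hpf deleted. With no protein to form that bridge, a few touching particles are what you would expect in crowded ice.

You can follow the ordinary single-particle workflow.

1. Choose holes with thin, even ice. If overlapping particles are common, dilute the sample about twofold and freeze new grids.
2. Collect movies over a range of defocus values, correct for beam-induced motion, and estimate the contrast transfer function. Discard images with poor fits or crystalline ice.
3. Autopick individual ribosomes using a diameter of about 250 Å. Inspect several micrographs to confirm that the picks are centered.
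4. Extract binned particles in a box about one and a half to two times that diameter. Use 2D classification to remove ice, debris and badly overlapping neighbors.
5. Build an initial model and classify in 3D to separate intact 70S ribosomes from free 50S subunits. Sort further by tRNA occupancy or subunit rotation if your reference needs a single state.
6. Re-extract the chosen particles without binning and refine them as independent half-sets. If the small subunit is blurred, refine it locally with a soft mask.
7. Report the resolution at a Fourier shell correlation of 0.143, and check for preferred orientation.

You do not need to count pairs, run a second gradient or prepare another control. Revisit the assumption of a monomeric sample if your later experiments move to a strain with intact hpf.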